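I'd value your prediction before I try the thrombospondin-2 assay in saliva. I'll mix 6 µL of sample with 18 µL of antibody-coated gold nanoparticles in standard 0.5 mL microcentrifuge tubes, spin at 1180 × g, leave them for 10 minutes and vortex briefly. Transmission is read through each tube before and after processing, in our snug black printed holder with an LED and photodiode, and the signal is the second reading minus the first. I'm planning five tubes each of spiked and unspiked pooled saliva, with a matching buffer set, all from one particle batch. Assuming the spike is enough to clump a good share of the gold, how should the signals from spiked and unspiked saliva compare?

Your photodiode responds to anything that leaves the light path between readings. The spin pellets the gold, and the brief vortex returns free particles while leaving much of the cross-linked material below, so clumping increases transmission.

Saliva brings cells and debris that can also pellet, and mucins that can trap gold or slow its sedimentation. To hide your spike, these would have to remove most of the gold in the blanks or prevent it from pelleting. That is unlikely after fourfold dilution, and a well-mixed pool gives both groups the same background. Clarifying the pool before spiking will reduce it further.

The tubes and holder also contribute, because moulding differences, scuffs and reseating alter transmission. Reading each tube twice removes most of the fixed variation, while the snug black holder limits movement and stray light. What remains should be small beside the loss of a good share of strongly coloured gold, provided you keep the orientation constant and leave no droplets on the walls.

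I expect spiked saliva to give a clearly larger positive signal than unspiked saliva. The unspiked tubes may read somewhat above zero, and the gap may be smaller than in buffer, so use unspiked saliva as your baseline.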